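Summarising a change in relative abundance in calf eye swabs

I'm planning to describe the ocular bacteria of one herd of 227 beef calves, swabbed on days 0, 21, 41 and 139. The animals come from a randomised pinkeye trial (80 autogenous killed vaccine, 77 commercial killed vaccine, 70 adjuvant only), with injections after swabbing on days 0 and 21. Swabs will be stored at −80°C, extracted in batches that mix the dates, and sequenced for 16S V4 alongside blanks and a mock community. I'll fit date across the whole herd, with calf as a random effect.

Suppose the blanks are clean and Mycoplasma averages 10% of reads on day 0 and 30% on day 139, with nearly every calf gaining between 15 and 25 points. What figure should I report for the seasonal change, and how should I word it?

Report a rise of 20 percentage points, with the 95% confidence interval from your model. You could write: "Mean Mycoplasma relative abundance in this herd rose from 10% of 16S reads on day 0 to 30% on day 139, with nearly every calf gaining 15 to 25 points."

Percentage points are clearer than "a 20% increase", which could be read as going from 10% to 12%. Keep the words "relative abundance", because a tripled share of reads need not mean three times as many organisms. The dates cover both the advancing season and the calves growing older, so describe it as change over the study period.

Pooling the trial arms is reasonable. Vaccination would distort the herd figure if the rise were concentrated in particular arms, but nearly all calves, including those given only adjuvant, gained a similar amount. Any difference between arms is therefore small beside the shared rise. Mixing dates across extraction batches and obtaining clean blanks also make a processing artefact unlikely.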